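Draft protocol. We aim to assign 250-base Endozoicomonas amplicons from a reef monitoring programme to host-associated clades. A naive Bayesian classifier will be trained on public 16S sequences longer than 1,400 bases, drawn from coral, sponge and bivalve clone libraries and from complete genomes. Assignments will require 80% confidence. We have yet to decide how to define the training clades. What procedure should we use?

Comments. The training labels will come from a marker present several times in each genome, while most database entries record only one of those copies. When a repeated gene exists in distinct versions, sequences can cluster by version regardless of whose they are. A version deposited mostly from sponges could thus become your “sponge clade”, and the classifier would confidently repeat that mistake on every new sample. Real host associations could be obscured as well.

Divergent 16S paralogs do occur in Endozoicomonas, with something like a third of sequences outside the commonest type. Removing them doesn't guarantee a stable tree, as different methods may still dispute two-thirds of the splits. Both problems need attention before training.

1. Compare individual genome copies to find diagnostic positions that separate types within strains and recur between strains. There is no established identity cutoff.
2. Type all the public sequences, hold back doubtful ones, and keep the best-represented type. Give another type its own analysis if it contains much of the data.
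3. Realign, and build parsimony, likelihood and Bayesian trees.
4. Train only on clades in their strict consensus, favouring those drawn from several studies.
5. Remove other copy types from your amplicons before assigning them, and flag fragments that miss the diagnostic positions.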